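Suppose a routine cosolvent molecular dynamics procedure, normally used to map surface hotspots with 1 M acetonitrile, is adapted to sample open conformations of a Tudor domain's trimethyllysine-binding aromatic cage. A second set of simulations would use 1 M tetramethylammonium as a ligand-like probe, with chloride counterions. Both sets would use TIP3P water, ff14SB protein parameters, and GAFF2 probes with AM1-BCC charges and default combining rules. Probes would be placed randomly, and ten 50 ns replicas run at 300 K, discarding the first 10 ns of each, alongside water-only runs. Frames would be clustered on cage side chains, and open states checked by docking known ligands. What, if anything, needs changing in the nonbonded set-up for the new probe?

The main question for this probe is whether a fixed-charge model will draw it into an aromatic cage, given that cation–π binding includes polarisation that the model omits. However, ff14SB's ring charges supply the electrostatic attraction, Lennard-Jones terms supply the methyl–ring contacts, and explicit solvent accounts for displacing cage water. Tetramethylammonium is large and weakly hydrated, so the missing induction matters much less than it would for a small metal cation. Its affinity could still be wrong, but at 1 M even a dissociation constant of 1 M would give roughly half occupancy. That is ample when the aim is to collect open conformations without estimating their equilibrium populations.

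Aggregation is the next concern, since hydrophobic cosolvents sometimes need artificial repulsion between probes. These probes already repel one another, and tetramethylammonium chloride is soluble well above 1 M. Some chloride pairing is expected, but even halving the free probe concentration would only lower occupancy in that example to a third.

The salt will also screen electrostatics over a few ångströms, weakening any steering by acidic residues and perhaps loosening surface salt bridges. Cage recognition depends mainly on direct contact, which should survive. Nor is steering needed for access: at 1 M there is one probe per 1.7 cubic nanometres, so encounters should occur on a nanosecond timescale. The 400 ns retained offers hundreds of opportunities to catch side-chain openings. Slower backbone changes could be missed, but that is a sampling limit and gives no reason to alter pair interactions.

The remaining issue is parameter compatibility. GAFF2 and ff14SB share combining rules and 1–4 scaling conventions, and both are suited to TIP3P. The ion's symmetry and fixed total charge leave little freedom for AM1-BCC to distort its external field. Strengthening the probe–ring attraction by hand would therefore add an uncalibrated bias, potentially favouring contacts with every exposed aromatic residue. Meanwhile, the water and acetonitrile runs will show whether opening is specific to the probe, and docking will test whether the resulting cavities can accommodate real ligands.

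None of these concerns calls for a change to the nonbonded set-up, and I recommend running the simulations as proposed.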